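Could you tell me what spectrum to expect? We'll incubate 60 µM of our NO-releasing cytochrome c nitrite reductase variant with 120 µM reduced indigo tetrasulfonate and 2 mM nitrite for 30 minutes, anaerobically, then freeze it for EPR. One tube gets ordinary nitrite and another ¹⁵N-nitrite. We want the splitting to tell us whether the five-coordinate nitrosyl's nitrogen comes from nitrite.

Your complex sheds its ligand with little available to restore it, and such complexes end up only partly populated. Here NO loss drains the dye, leaving perhaps a third to a half of the possible signal. Anyone needing full occupancy would follow reduction with excess NO donor and another hour's wait.

But that shortfall misleads only when the conclusion rests on intensity. Yours rests on the number of lines, which nuclear spin fixes however few sites are filled. Prepare both tubes as planned. Expect a sharp triplet near g = 2.01 with ordinary nitrite, becoming a doublet with the label if nitrite supplies the nitrogen.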